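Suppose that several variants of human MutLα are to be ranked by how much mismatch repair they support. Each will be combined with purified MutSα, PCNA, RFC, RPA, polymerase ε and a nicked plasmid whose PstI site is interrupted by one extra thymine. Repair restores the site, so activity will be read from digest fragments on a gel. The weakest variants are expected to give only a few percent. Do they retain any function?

A hasty ranking could credit a variant with repair that never took place. PstI can nick an unrepaired site on the strand lacking the extra thymine, and a nick in the other strand within five nucleotides usually completes the break. This happens in nicked synthetic duplexes and in yeast reactions containing magnesium and manganese without Exo1 or Rad27. With human proteins it needs checking, especially for such faint signals.

Where possible, use a cytosine-cytosine mispair, which is cleaved only weakly before repair. For each variant, prepare a second reaction lacking only polymerase. Omitting MutLα or MutSα is no substitute, because disabling the nicking machinery could hide the background.

Digest 100 ng of each product with the linearizing enzyme and 2 units of PstI for one hour at 37 °C. Percent cleaved is 100 × fragments / (fragments + full-length linear DNA). Report the two raw values together. A clean control means that no correction for this effect is needed.

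Credit a variant with residual repair only when its complete reaction clearly exceeds its own polymerase-free partner.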